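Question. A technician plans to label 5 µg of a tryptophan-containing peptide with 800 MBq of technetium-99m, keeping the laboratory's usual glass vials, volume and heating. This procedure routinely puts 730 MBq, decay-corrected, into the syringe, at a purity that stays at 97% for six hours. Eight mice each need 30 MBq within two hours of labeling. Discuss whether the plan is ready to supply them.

Model answer. Decay is the obvious concern, but with a six-hour half-life, about 79% of the activity remains at two hours.

A subtler issue is the small mass in contact with a large surface, since many weak contacts can take dilute molecules out of solution. Beads used to hold vesicles, for example, pick up RNA intended as the vesicles' cargo. Where a peptide has enough affinity for ordinary glass, the vial can keep over 80% of a 5 µg preparation while chromatography looks excellent.

Such a loss would have to show in the activity withdrawn. Here that is 730 of 800 MBq, or 91%, for the same peptide under the same conditions. Usable activity at two hours is about 730 × 0.97 × 0.79, or 560 MBq, against 240 MBq required. The technician should proceed with the existing vials and peptide mass.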